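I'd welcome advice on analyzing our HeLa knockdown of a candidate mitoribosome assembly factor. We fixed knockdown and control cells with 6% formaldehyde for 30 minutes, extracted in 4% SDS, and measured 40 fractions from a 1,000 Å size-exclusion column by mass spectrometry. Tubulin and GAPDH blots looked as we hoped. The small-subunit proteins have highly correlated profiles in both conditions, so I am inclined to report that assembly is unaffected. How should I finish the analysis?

Check first whether the small subunit survived in your control samples. Using standards run in your SDS buffer, convert each protein's peak position to an apparent mass and divide by its monomer mass. I expect ratios near one. Even your strong fixation can leave this matrix complex too sparsely linked to withstand SDS, and tubulin and GAPDH speak only for the cytosol.

That would also explain your correlations. Many of these proteins are similar in size, so they co-elute when free. If the control is already monomeric, an assembly defect could be invisible.

Next, separate unfixed control and knockdown extracts under native conditions. If the control proteins now peak together around a megadalton, use those runs to compare the assembled share of each protein. Report the median pairwise Pearson correlation together with peak position. In the fixed data, omit void peaks and ratios of about two or less from interaction calls.

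My prediction has a small evidence base, which makes your native control important. You could try an NHS-diazirine crosslinker, but nothing yet shows that it would rescue the complex.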